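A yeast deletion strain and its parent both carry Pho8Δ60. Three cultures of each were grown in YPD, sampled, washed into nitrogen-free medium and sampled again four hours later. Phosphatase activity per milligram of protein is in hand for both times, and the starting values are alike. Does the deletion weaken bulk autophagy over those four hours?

Autophagy creates signal S at flux F, while growth at rate μ dilutes it:

dS/dt = F − μS.

In dividing cells, S levels off at F/μ, only about two hours of flux in YPD. Modest constitutive autophagy can then go unseen unless division is arrested with hydroxyurea.

These cells, however, spent the measured interval without nitrogen, so they barely divided. Setting μ near zero gives F ≈ ΔS/(4 hours), and no arrest is needed. Subtract each culture's starting activity from its final activity, then compare the increases between strains as usual.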